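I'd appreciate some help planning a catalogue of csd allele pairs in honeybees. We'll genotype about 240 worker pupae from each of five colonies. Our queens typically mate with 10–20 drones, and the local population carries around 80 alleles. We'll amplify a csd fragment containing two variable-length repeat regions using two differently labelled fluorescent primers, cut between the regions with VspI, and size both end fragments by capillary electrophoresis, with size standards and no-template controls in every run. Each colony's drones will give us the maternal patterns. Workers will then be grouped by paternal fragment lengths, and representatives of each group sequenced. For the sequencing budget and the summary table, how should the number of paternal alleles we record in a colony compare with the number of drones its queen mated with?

Let's start with the fathers. Each drone contributes one allele, so the mate count is our ceiling. If the 80 alleles are about equally common, as balancing selection encourages, 10 drones carry roughly 9.5 distinct alleles, 15 carry 14, and 20 carry 18. Each drone also has about a 2 in 80 chance of matching one of the queen's alleles. Half his fertilized eggs then become diploid males, which are removed, and his daughters show only the queen's two patterns. That affects roughly 0.25 to 0.5 drones per colony.

Do we run out of workers? With 240, we average 12 to 24 per father. Paternity is uneven, but we miss a father with a 2% share less than 1% of the time, and one with a 1% share about 9% of the time. We lose only very minor contributors.

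Next, we could merge different alleles that share fragment lengths. With one length measurement that would be serious, but we size two variable regions separately, and both must match. If each has roughly 10 to 15 effective length classes, about 0.5 to 1% of pairs coincide, or somewhat more because the regions are linked. Fourteen alleles make 91 pairs, so we might lose around one allele per colony. To halve the count we would need collision rates near 10%, which is unlikely with two such variable regions. Merging trims the catalogue, while the pairs we sequence remain real.

So we should record somewhat fewer paternal alleles than mates, roughly 80 to 90% as many: about 8 or 9 for 10 drones, and 15 to 17 for 20. We can budget for around 60 to 70 paternal groups across five colonies, plus ten maternal alleles, multiplied by our representatives per group. In the table, we label the count as distinct paternal alleles detected, a minimum estimate of mate number.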